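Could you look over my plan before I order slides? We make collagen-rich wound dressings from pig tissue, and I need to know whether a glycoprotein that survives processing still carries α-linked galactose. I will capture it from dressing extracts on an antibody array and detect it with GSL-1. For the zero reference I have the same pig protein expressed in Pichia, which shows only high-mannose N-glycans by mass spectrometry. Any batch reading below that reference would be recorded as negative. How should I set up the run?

Make your zero reference by digesting the pig protein itself, and treat the Pichia material as another unknown. Yeast-made glycoprotein can bind GSL-1, ECL and EEL despite showing only high-mannose glycans. With GSL-1 it can even outshine a galactosylated form, so your rule could pass batches that still carry galactose.

Treat an aliquot with α-galactosidase plus α-N-acetylgalactosaminidase, since GSL-1 recognizes both sugars, and carry a mock digest alongside. Verify removal independently and confirm equal capture with an antibody probe. Run dilutions and compare where signal rises with input, because rankings can shift with concentration.

Set the cutoff at the mean plus three standard deviations of replicate digested wells, first investigating them if they sit well above buffer spots. A positive batch must exceed this cutoff and lose signal on digestion. To attribute that signal specifically to galactose, use α-galactosidase alone or mass spectrometry.

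The evidence for the yeast effect is limited, and laboratories differ in what they see. Check your Pichia preparation against the digested wells before giving it any role as a control.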